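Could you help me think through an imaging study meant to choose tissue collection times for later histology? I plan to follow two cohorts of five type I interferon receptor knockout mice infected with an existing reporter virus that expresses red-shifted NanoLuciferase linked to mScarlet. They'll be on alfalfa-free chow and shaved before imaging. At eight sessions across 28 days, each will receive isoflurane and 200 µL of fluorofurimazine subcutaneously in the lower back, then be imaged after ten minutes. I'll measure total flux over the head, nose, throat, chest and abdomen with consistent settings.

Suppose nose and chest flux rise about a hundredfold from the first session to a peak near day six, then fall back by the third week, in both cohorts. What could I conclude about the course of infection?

Let's trace the light from injection to camera. Fluorofurimazine leaves the lower back, circulates and is oxidised by the luciferase. Some glows without enzyme, mainly near the injection site or abdomen, and inflamed tissue emits far less still. To explain our curve, that background would have to rise a hundredfold in the nose and chest and then subside, despite identical dosing. That is implausible, although an uninfected mouse given substrate would help define the floor for weak signals.

Next we ask what gets left behind. Tissue absorbs photons and inflammation can change substrate delivery, but roughly severalfold effects won't explain a hundredfold change within one region. Delivery matters more in the brain, which this substrate enters poorly, so a dim head cannot exclude infection there.

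We can conclude that reporter-expressing infection expands in the nasal and chest regions, peaks around day six, and recedes by the third week in mice followed throughout. Flux doesn't give an infectious titre, and baseline signal doesn't prove clearance. The curve is a sound basis for collecting tissue during the rise, near day six, during the decline and at three to four weeks, when histology can reveal lingering antigen or damage.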